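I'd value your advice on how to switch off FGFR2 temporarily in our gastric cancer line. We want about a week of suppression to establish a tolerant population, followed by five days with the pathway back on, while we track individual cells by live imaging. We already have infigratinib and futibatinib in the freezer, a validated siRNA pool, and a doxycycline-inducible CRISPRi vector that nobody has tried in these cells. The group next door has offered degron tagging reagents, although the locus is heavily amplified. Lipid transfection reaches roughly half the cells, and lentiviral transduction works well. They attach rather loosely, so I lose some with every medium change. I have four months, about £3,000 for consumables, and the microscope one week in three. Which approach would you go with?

I'd use infigratinib. It is reversible, reaches every cell and lets you time both transitions. Futibatinib binds covalently, so recovery depends on new receptor synthesis. Your siRNA would miss half the cells, which could masquerade as tolerant, and tagging every amplified copy with a degron is unrealistic.

Titrate from 1 to 300 nM and take the lowest dose that suppresses phospho-FGFR and phospho-FRS2 while leaving survivors at day seven, probably 30 to 100 nM. Refresh every two to three days with half changes.

Washout is the awkward part, so pilot it on poly-D-lysine or fibronectin. Five gentle 80% exchanges with warm medium give about a 3,000-fold dilution without uncovering the cells. Wash again an hour later, since retained drug can leach out, and check signalling at 2, 6 and 24 hours. Give DMSO and continued-drug controls identical washes, and image before and after so that detachment isn't scored as death.

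Treat during the week before your microscope slot, then record the last day on drug and five days of recovery every 15 to 20 minutes. A lentiviral nuclear label will make tracking much easier. A pilot and three repeats should fit your time and budget.

If signalling stays off despite extra washes, lower the dose. Keep CRISPRi for confirming FGFR2 specificity, as it reverses over days.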